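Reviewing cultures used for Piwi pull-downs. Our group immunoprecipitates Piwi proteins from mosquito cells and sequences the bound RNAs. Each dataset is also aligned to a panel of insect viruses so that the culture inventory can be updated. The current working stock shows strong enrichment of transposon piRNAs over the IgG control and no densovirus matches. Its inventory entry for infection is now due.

The customary shortcut is to log such cells as clean, but infected cells may make no densoviral small RNAs for any pull-down to recover. How frequently this happens is unknown.

1. Enter "undetermined," because transposon enrichment validates only the pull-down.
2. Run RT-PCR on this stock's random-primed total RNA, which bypasses Piwi loading. Another stock's result cannot substitute.
3. Include two viral targets, a host gene, and positive, water and no-reverse-transcriptase controls to reveal failed reactions, contamination and DNA carryover.
4. Let that test decide the entry, since a confirmed positive outweighs absent reads.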